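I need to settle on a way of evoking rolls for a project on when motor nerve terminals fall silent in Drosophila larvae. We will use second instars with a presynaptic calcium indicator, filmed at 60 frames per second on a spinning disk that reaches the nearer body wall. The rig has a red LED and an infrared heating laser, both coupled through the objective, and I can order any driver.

Either source would arrive on the only side I can see. An animal that steers by a stimulus may then keep showing me one portion of its movement. If that portion is terminals switching on, I will get very few of the endings I need.

Larvae roll toward nociceptive input. In muscle imaging, lighting nociceptors through the objective gives about 80% contracting views, probably because the near cells are stimulated most. I suspect that terminal imaging would inherit this, and that local heating might too, though neither is established.

I will therefore use the LED to excite Chrimson in the downstream Goro command neurons, a route that has produced both views. In a pilot, I will tally whether the facing wall enters or leaves the bend, independently of roll direction. That tally will set my sample size, and I will time silencing only in walls leaving the bend.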